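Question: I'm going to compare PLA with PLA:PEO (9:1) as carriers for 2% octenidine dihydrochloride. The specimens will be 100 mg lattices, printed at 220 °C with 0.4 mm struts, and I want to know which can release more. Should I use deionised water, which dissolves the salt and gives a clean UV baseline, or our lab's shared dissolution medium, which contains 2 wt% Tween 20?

Best answer: The case for water rests on a property measured before fabrication. Such properties don't always survive a hot process, and once a substance barely dissolves, a generous carrier and a retentive one leave much the same trace in solution.

Your two lattices would probably both release under 1% into water, and you'd conclude that PEO makes no difference. Yet with surfactant, the blend can empty almost completely in three days, while plain PLA keeps roughly nine tenths of its load.

Start with the Tween medium, because octenidine dihydrochloride taken to about 220 °C can lose much of its water solubility without losing its activity. Escape of HCl is a suggested explanation, although the evidence is thin and Tween may also help by wetting the polymer.

Size the bath using drug heated to mimic both extrusion and printing. For your 2 mg load, 20 mL gives a threefold margin provided that the heated drug dissolves to at least 0.3 mg/mL at 37 °C. Shake at 100 rpm, and replace each 1 mL sample with warm medium. Tween can absorb at 280 nm, so make your standards in it and use drug-free lattices as blanks. Keep a set in water for reference, but rank the carriers on the Tween curves.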